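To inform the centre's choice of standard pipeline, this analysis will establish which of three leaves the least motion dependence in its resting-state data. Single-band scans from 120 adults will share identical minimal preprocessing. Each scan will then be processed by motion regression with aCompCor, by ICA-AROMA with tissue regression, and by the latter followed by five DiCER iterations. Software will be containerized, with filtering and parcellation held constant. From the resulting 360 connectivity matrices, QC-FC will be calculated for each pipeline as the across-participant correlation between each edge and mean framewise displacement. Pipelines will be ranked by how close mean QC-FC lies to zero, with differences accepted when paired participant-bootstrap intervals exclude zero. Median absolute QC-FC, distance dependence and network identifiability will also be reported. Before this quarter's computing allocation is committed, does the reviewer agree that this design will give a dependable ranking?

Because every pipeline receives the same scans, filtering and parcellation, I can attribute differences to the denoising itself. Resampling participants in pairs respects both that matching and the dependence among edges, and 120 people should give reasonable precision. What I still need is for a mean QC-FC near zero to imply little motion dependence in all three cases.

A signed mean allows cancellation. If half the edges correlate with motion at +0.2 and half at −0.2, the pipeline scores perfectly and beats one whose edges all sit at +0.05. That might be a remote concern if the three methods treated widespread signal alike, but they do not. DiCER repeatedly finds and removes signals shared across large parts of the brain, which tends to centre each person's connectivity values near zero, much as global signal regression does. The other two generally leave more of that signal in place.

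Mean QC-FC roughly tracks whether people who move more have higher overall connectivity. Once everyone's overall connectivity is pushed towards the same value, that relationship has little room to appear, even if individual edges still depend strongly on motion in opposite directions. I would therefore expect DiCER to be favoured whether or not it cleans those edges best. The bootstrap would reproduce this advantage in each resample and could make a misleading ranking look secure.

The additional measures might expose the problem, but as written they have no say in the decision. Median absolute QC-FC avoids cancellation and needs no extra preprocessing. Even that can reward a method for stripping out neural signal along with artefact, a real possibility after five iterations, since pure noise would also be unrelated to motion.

Whichever summary is used, would processing the same scans again return the same number? There are 360 matrices, so each pipeline runs once per scan. That suffices for aCompCor, but ICA starts randomly, so a rerun can remove different components and hand DiCER different residuals. The bootstrap reuses the finished matrices and never samples another decomposition.

One might hope that this averages out over 120 people. Limited experimental evidence, and not anything in the proposal, suggests that it need not: after five DiCER iterations, mean QC-FC can move by around 0.1 between reruns and change sign. That could reverse a close ranking, and fixing the seed would only preserve one arbitrary draw. Absolute summaries may vary differently, so their spread needs measuring here.

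I do not agree that the design is dependable. I would budget for about ten runs with different recorded seeds, each carried separately from ICA through to QC-FC. I would rank on median absolute QC-FC averaged across runs, bootstrap those averaged differences, and require a preset minimum of network identifiability. If a competitor falls within a pipeline's range across runs, the centre should be told that their order depends on the run.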